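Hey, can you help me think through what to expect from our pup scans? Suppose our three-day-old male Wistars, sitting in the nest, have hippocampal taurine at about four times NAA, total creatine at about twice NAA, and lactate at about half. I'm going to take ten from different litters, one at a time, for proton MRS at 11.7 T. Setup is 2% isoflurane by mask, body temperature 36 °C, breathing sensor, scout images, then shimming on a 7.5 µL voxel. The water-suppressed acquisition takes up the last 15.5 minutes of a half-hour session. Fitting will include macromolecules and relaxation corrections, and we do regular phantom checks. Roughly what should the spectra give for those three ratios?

The spectrum responds to protons in mobile molecules within the voxel, averaged here over roughly minutes 15 to 30 of anaesthesia. With proton numbers and relaxation accounted for, the fitted ratios reflect concentrations during that window. The question is whether these still resemble those in the nest.

Taurine, NAA and total creatine turn over too slowly to change much in half an hour, and conversion of phosphocreatine to creatine leaves their sum intact. Lactate can change within minutes, and isoflurane can raise it substantially in adult rodent brain. A three-day-old brain, however, has a much lower glycolytic rate and a high capacity to transport and use lactate, both of which work against accumulation. Respiratory depression could still raise it, but doubling the ratio would take roughly an extra millimole per litre. That is plausible in a pup breathing poorly, but less likely during a short exposure in a warm pup breathing steadily. The adult increase therefore should not be assumed to apply.

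Other signals could also imitate lactate. If none were present, macromolecules, threonine and any scalp lipid would still leave some intensity near 1.3 ppm. Macromolecules are included in the fit, and lipid is broad where lactate gives a narrow doublet. Threonine is harder to separate and may add a modest bias. Since neonatal NAA is low and the voxel small, lactate will be the least precise measurement, whereas the strong taurine and creatine signals should be readily fitted at 11.7 T.

The spectra should give approximately the nest values: taurine/NAA about 4, total creatine/NAA about 2 and lactate/NAA about 0.5, with the widest relative scatter in lactate. These are fitted concentration ratios, so raw peak heights will differ. An isolated high lactate value warrants a look at that pup's breathing record.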